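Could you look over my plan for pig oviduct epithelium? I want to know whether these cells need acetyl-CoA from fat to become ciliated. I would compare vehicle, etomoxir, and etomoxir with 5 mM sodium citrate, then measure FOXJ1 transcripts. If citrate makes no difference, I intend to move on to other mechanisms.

Citrate alone at that dose suppresses mouse airway differentiation markers despite pH correction, so it might obscure a rescue in oviduct too. Findings vary among labs. Before any metabolite assays, compare citrate alone with pH- and sodium-matched vehicle in three independent cultures. If FOXJ1 falls, treat a failed rescue as inconclusive and try less citrate.

Separately, see whether blocking ATP citrate lyase mimics etomoxir, as it can reduce airway ciliation. Accept a negative only after confirming acetyl-CoA depletion and trying knockdown or BMS-303141. Add the citrate-only wells to your first plate.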